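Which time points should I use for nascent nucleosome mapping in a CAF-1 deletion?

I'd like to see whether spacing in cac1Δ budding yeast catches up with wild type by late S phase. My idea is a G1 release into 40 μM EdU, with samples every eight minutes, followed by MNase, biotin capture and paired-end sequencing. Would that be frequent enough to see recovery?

Settle the label before the intervals. EdU that is fine for wild type may set off the checkpoint in cac1Δ and throw S phase badly off course, which no sampling frequency will repair. The evidence is just qualitative, so try your own dose: release both strains with and without 40 μM, run flow cytometry, and blot for phosphorylated Rad53 if you can.

If everything looks normal, carry on. If the mutant lags regardless of EdU, inspect the strain and arrest. If EdU affects either strain, retest with less, or take both through this isotope protocol:

1. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. Hold in alpha factor for 90 minutes in heavy medium, then 60 in light.
3. Release into light medium at 23°C, fix timed samples with formaldehyde, and digest with MNase.
4. Spin purified DNA in CsCl (1.4 g per gram of buffer) at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5.
5. Compare replicated heavy-light DNA with heavy-heavy from the same digest, confirming spacing from dinucleosome lengths.

You'll get roughly a third of EdU's enrichment and miss the youngest chromatin. Since your question concerns later recovery, accept that trade if needed and concentrate your samples from mid S phase onward.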